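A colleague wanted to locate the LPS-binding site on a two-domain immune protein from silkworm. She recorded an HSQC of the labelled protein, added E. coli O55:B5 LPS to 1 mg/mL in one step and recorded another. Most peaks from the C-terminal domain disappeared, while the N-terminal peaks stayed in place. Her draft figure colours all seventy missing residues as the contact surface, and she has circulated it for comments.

The figure supports a binding domain, but it cannot show a contact surface. The domain has probably attached to slowly tumbling LPS micelles, which broadens its signals whether or not a residue touches LPS.

Her choice of smooth LPS was sensible, because its O-antigen aids dispersal and rough LPS can make a binder look inactive. The weakness is the single large dose, since whole domains can fade at only 0.2–0.5 mg/mL.

She should restart at 0.1 mg/mL with purified smooth LPS in matched, detergent-free buffer. Before each further addition, she should divide every intensity by its LPS-free value, advancing towards 0.8 mg/mL only while signals hold. For surviving peaks, she should calculate √(ΔδH² + (0.14ΔδN)²), flag values above twice the standard deviation and see whether they cluster. Missing peaks belong in a separate list, and no Kd should be fitted.

Such mapping is established only for one bacterial transport system, and lower doses may reveal no shifts here. In that case, she should report just the domain.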